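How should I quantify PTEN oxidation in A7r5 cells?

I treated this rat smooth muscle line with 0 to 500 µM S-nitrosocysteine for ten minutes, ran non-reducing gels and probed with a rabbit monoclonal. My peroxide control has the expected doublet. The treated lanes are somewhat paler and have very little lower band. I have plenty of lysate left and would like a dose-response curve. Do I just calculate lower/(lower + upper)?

Best answer: No, because those paler lanes may be your result. S-nitrosocysteine can turn PTEN into an oxidized form that a monoclonal detects poorly. That protein is then missing from the top and bottom of your fraction, and the answer comes out too small. Your peroxide doublet only shows that the antibody sees the peroxide product. Measure the fading of the upper, reduced band, and test whether you can reverse it.

1. Remove excess alkylator if your lysis buffer contained any.
2. Divide every SDS lysate, untreated included, among three tubes. Add vehicle to one, 20 mM ascorbate to another and 20 mM DTT to the last. Leave them in the dark at 25°C for 30 minutes.
3. Stop the reactions with non-reducing sample buffer containing 100 mM maleimide, and load matched amounts on a single gel.
4. Divide each reduced band by its lane's total-protein stain. Do not use summed PTEN, which would cancel much of the loss you want to measure. The vehicle lane gives R and the DTT lane gives T.
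5. Your curve is percent loss of reduced PTEN, 100 × (1 − R_dose/R_untreated).
6. Check that T is level across doses. A decline could mean degradation, lost cells, irreversible oxidation or unfinished reduction. With full recovery, 100 × (1 − R/T) also estimates reversible oxidation, including the basal amount.

If the combined PTEN signal drops with dose and DTT brings it back, oxidized protein was escaping detection. No recovery with ascorbate then supports a disulfide, whereas recovery suggests an S-nitrosothiol. DTT reduces both, so verify your ascorbate on a known S-nitrosothiol before drawing that distinction.

The evidence for this effect is narrow, and epitope masking is only the likely explanation. These percentages are also not calibrated occupancies. If your two bands resolve and add up to the DTT signal at every dose, you can keep your original calculation.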